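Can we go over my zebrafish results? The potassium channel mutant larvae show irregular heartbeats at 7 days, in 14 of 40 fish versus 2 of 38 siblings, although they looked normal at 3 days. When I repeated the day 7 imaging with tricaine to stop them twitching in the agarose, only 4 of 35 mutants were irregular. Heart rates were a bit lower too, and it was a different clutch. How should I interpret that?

The phenotype is probably real, with tricaine masking it, but you changed clutch and anaesthetic together. Tricaine blocks sodium channels, so it could dampen neural drive or act directly on the heart. Onset between days 3 and 7 fits maturing autonomic control, without proving it.

First, rescore the original videos blind, excluding twitching periods, since movement can mimic irregular beats. Then image the same larvae awake, in tricaine and after washout, with siblings, across three clutches at 28°C. Irregularity that disappears and returns implicates tricaine, while low incidence throughout suggests clutch variation.

For stillness without anaesthesia, use alpha-bungarotoxin, which paralyses skeletal muscle and largely spares autonomic input. If the arrhythmia persists, test propranolol and atropine separately to see which branch matters.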